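Among the macaque cortical neurons stained by the antibody SMI-32 are a few large cells with dendrites radiating in all directions. The antibody is supposed to identify pyramidal neurons, but these are probably interneurons, a different class. A receptor found only on them can therefore be recorded as present in pyramidal cells.

We tell users about this because antibody controls cannot catch it. The staining is real. Markers are often shared with cell types that nobody examined during validation, and those cells' properties end up under the wrong name.

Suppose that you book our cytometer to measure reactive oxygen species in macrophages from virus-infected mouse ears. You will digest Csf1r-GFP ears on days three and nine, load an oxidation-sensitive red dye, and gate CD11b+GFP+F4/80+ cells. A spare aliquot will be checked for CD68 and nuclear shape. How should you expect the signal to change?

Your gate, like SMI-32, is being trusted to admit one cell type, and the oxidant signal, like the receptor, will be assigned to that type whichever cell supplies it. Infected skin contains Ly6G+ cells that make abundant reactive oxygen species. They are scarce early and predominate after day seven. Expect a rise that looks like macrophage activation, even if no macrophage has changed.

Shape helps to resolve the neurons, but it won't help you. The Ly6G+ cells, although probably not monocyte-derived, can look mononuclear while expressing GFP, F4/80 and CD68. Neither that agreement nor their late arrival makes them macrophages.

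Please add Ly6C and Ly6G to the panel, using clone 1A8 rather than anti-Gr-1, which recognises both. Exclude doublets and lymphocytes, then report cell numbers and dye intensity separately for Ly6C+Ly6G− and Ly6C+Ly6G+ cells. For evidence of origin, we recommend a separate CX3CR1 reporter cohort.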